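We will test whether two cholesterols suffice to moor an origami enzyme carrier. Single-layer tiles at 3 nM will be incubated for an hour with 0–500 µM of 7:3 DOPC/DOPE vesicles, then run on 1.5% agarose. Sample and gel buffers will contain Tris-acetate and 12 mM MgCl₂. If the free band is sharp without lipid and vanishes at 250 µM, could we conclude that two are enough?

Cholesterol-driven clumping is the obvious worry, but a sharp band without lipid would dispose of it.

Less obvious is that one supporting ingredient outnumbers the tiles millions of times and is never varied. At such excess, feeble interactions add up and can change the behaviour being measured. In native mass spectrometry, for instance, even the buffer can expand a disordered protein by screening the attraction between its oppositely charged regions.

Here the ingredient is magnesium, which can bridge DNA to zwitterionic headgroups. Tiles could then shift without help from cholesterol, and you would approve an inadequate mooring. Laboratories differ on this effect, so test for it. Adding NaCl to the incubation is not a dependable fix, because sodium disperses in the wells, where magnesium returns. Remove magnesium throughout:

1. Exchange the tiles into 50 mM HEPES, 500 mM NaCl, pH 7.6, with five 400 µL washes on a 100 kDa filter. Confirm folding by microscopy.
2. Prepare the vesicles in that buffer.
3. Cast and run the gel in magnesium-free 0.5× TAE, at 65 V for 90 minutes in ice water.
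4. Credit the cholesterols only if anchored tiles shift progressively while anchor-free tiles stay unshifted at 500 µM lipid.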